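Does a drug's label tell us why it worked? S0859 is sold as a bicarbonate transport blocker, but it can also shut down the GABA-A receptors that restrain neurons. A change in firing may reflect either action. Whenever two affected processes govern one outcome, the drug alone cannot distinguish them.

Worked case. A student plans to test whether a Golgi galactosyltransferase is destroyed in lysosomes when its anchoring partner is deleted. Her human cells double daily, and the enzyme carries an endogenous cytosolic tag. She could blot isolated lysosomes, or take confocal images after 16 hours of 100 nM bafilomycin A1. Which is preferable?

Imaging relies on a drug that reaches two steps controlling location, so a change in one can be mistaken for news about the other. Digestion is the advertised target, and Golgi export is the counterpart of the overlooked receptor. Bafilomycin also neutralises the Golgi, and rescued enzyme can collect there, apparently trapped. She might wrongly conclude that it never visits lysosomes.

She should isolate lysosomes from wild-type and mutant cells without bafilomycin. Since digestion can conceal delivery, one set should receive E64d, leupeptin and pepstatin A for 24 hours, and another nothing. After checking purity, she should compare intact enzyme and the small fragments that staining overlooks, normalized to a lysosomal membrane protein.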